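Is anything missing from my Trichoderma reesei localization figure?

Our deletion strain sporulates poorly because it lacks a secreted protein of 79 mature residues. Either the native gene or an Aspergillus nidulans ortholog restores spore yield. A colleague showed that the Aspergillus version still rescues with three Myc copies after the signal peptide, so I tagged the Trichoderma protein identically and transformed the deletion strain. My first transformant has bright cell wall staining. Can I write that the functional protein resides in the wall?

That sentence would call the fusion functional when you have only shown where it goes. A completely inactive protein can reach the wall. Your colleague's control applies to the Aspergillus fusion alone, as orthologs with the same biological role can respond in opposite ways to an identical tag. There are too few comparisons to say how commonly, so count spores.

Compare independent tagged lines with the parent, the deletion and the untagged complement. Take the proportion p of untagged transformants that rescue and test ln(0.05)/ln(1 − p) lines, rounding upward. If a quarter rescue, eleven gives you 95% odds of catching one, assuming equal activity. Confirm size and secretion too.

Meanwhile, start a single-Myc version and one tagged elsewhere. When several lines release intact fusion but sporulate like the deletion, retire that design. Hold on to your colleague's strain, which can supply the figure as a clearly labeled surrogate if yours all fail.

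Whichever you show, look for untagged Trichoderma protein on westerns of wall, medium and intracellular fractions, using compartment markers and a control for lysis.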